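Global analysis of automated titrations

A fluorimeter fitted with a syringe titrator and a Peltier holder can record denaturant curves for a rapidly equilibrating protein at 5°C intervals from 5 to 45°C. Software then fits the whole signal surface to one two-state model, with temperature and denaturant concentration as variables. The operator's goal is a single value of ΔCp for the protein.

An immediate global fit may return a ΔCp that is precise but too small, because any leveling of apparent ΔG in the cold is absorbed as weaker curvature. First extract ΔG separately at each temperature, verifying cold titrations with overnight samples. Predict the coldest values from a Gibbs-Helmholtz fit to the rest. If they sit consistently higher than measurement and prediction uncertainty permit, report them and run the global fit only above that range. Otherwise, keep them. Evidence for such plateaus rests on wild-type E. coli RNase H below 15°C, so locate any cutoff using your own construct.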